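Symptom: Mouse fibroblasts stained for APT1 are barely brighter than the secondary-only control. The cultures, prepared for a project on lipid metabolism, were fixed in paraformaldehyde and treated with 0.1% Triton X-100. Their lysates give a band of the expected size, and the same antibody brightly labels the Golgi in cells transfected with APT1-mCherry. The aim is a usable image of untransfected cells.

Likely cause: The epitope is hidden. Bright transfectants do not establish sensitivity, and their Golgi pattern probably comes from the fluorescent tag.

Remedy: Swap Triton for denaturing retrieval. After fixing and quenching, apply 5% SDS in 10 mM Tris base, 1 mM EDTA, pH 9.0, for 30 minutes. Follow with 5 minutes at 95°C, keeping the cells covered. Once cool, rinse at least three times with PBS before blocking. Look for predominantly mitochondrial staining.

Check: Reports are mixed, and validation comes from human cells. Test both preparations in your fibroblasts, accepting only signal that knockdown removes.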